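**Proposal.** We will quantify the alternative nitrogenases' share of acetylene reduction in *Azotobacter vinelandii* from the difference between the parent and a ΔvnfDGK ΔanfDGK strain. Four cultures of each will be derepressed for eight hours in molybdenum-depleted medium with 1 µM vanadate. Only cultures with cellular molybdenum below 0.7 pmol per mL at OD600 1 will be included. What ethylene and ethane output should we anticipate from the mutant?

**Review.** Most readers will ask about trace molybdenum, but your limit allows only about 0.14 nmol ethylene/min/mL at OD600 1, under a tenth of the likely parental rate.

My concern is with equating a component's contribution to the drop seen on removing it. When a parallel process sustains the outcome, that drop understates the contribution. Immunologists meet this with adjuvants that suppress T cells through both nitric oxide and a prostaglandin: inhibiting the first achieves little until the second is inhibited too.

In your mutant, the parallel process probably runs through NifDK. This protein accumulates even if the parent has little, and plausibly binds vanadium cofactor, whose biosynthesis genes you have kept. Your subtraction could assign the alternative enzymes no share at all, however much they do in the parent.

On the limited evidence available, anticipate roughly parental ethylene, 1.6–1.9 nmol/min/mL at OD600 1, and about 0.6% ethane in both strains. Ethane will not show that alternative nitrogenase proteins are responsible. Please drop the subtraction and report each strain against cell-free blanks. Add a ΔnifDK strain to show what the alternative enzymes can do alone, expecting similar ethylene with about 1.2% ethane, and ideally a triple deletion, which should be inactive. Verify the genotypes by PCR, and immunoblot each strain for NifDK, VnfK and VnfG.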